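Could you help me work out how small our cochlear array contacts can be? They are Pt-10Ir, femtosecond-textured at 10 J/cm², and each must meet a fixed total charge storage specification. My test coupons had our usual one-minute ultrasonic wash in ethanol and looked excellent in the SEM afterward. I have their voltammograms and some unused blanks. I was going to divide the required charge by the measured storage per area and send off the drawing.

Hold the drawing, because that calculation could oversize your contacts. Even brief sonication can break 5–10 µm pieces from this texture, lowering storage while leaving it looking excellent.

Texture fresh coupons and clean them with a CO₂-snow jet, which stabilizes similarly but removes smaller pieces, up to 2–4 µm. Evidence is limited, so image identical spots before and after cleaning. Cycle at least three each of sprayed, sonicated and uncleaned coupons 45 times in saline, then reimage. Size the contacts from the best stable group's single-cycle ∫|I|dt per geometric area, and specify that cleaning for production.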